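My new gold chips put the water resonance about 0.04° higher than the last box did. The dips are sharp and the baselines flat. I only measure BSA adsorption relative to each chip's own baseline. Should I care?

No. A 0.04° shift between boxes is ordinary, and with sharp dips and flat baselines the chips are behaving as they should. Small differences in gold thickness, roughness, the adhesion layer or adsorbed material from storage can all move the resonance that much. Measuring against each chip's own baseline removes the offset, and any accompanying change in sensitivity should be negligible for BSA adsorption.

If you record intensity at a fixed angle, set that angle on the steep flank of each chip's own dip. Otherwise, clean them as usual and carry on.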